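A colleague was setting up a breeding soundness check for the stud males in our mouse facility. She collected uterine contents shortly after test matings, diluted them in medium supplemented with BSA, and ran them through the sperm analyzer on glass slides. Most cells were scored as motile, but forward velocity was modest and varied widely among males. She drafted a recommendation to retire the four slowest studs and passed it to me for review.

Mouse sperm that have just been ejaculated cling to glass by their heads even when albumin is present. Expect roughly three quarters to do so, compared with under a tenth of epididymal sperm. Because a tethered cell goes on beating, it can register as motile while making no progress. A male with half his cells anchored throughout a recording will look about half as fast, so this ranking may largely reflect adhesion.

I recommend repeating the measurements before retiring anyone. She should coat slides and coverslips with 0.5–1% agarose, dry them, assemble chambers about 100 µm deep and rehydrate them with warm medium. The recipe is not guaranteed, so she must run the same fresh ejaculate on treated and untreated glass and score attachment by eye. A usable surface holds no more than about one motile cell in ten and leaves beating intact.

She can then film each stud's sample promptly on a fixed schedule, calculate velocity from unattached cells, and list the proportion attached beside it.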